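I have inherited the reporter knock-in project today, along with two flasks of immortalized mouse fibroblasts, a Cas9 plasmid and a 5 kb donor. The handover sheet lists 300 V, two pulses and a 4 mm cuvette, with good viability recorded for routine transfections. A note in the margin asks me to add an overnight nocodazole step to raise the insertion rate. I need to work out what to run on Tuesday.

Those viability records describe untreated cells. After a night of arrest, the same pulses could wipe out most of mine, so I will aim for 250 V after 15 hours of drug. Since labs report inconsistent outcomes, I will check 225 and 300 V too, normalize next-day counts to arrested, unpulsed wells, and go with whichever leaves the most transfected survivors.

Is pretreatment even worthwhile? Its gain is small. I will also pulse untreated cells normally with 70 µg/ml nocodazole in the cuvette, against DMSO alone, since that might multiply knock-in severalfold.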